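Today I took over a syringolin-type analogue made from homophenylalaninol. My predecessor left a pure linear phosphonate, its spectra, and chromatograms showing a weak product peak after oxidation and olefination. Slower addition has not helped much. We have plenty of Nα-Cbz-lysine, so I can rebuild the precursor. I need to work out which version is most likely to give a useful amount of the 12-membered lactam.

I want a temporary 2,4-dimethoxybenzyl group to encourage folding. The middle amide is tempting, but bulk so near the aldehyde could cost me the ring altogether, probably by shielding the carbonyl. The group belongs on lysine's ε-nitrogen.

I will therefore begin with reductive amination, using 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol at 40 °C overnight. Phosphonoacetylation comes second, followed by coupling, oxidation and closure. Warm TFA/thioanisole will remove the group afterward. Since the site preference rests on little direct evidence, I will check a small batch by LC–MS.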